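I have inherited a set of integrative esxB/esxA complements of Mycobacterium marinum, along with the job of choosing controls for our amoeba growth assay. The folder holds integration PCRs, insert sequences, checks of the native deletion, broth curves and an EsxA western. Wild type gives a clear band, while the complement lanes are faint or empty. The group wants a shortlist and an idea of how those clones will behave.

My first impulse is to rank them by band strength, but what would that measure? The wild-type lane tells me nothing about whether the antibody sees small amounts, and small amounts seem to be enough for intracellular growth. Expression in broth may also differ from expression inside a cell. An empty lane could easily belong to a clone that rescues fully.

I will therefore exclude clones only for wrong integration, a mutated insert, an intact native locus or poor broth growth. From the rest I will name two or three in advance and report them all. My forecast is roughly wild-type growth, including for those without a band.

That forecast rests on little direct evidence, and nobody knows the minimum amount needed, so I must test it. I need three or more independent infections with both reference strains, matched starting loads and fluorescence readings for about 72 hours at 25°C. Using fold changes at 72 hours, I will compute (complement − mutant)/(wild type − mutant). Values consistently near one will satisfy me.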